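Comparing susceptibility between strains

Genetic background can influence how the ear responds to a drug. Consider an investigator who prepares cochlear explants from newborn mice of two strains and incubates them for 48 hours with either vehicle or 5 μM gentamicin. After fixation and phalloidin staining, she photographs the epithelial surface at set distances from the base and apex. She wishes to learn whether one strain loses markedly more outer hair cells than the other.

Whether surface photographs suffice depends on the exposure. Cisplatin decapitates an appreciable minority of hair cells, and the bundles left behind are mistaken for survivors unless each is traced to a myosin VIIa-positive body. The present experiment uses gentamicin, at a concentration and duration that produce very few such remnants in neonatal mouse explants. An error of a couple of percent has no bearing on a marked strain difference, and conventional bundle counting is the right choice.

An observer unaware of strain and treatment counts the outer hair cell bundles within the same length of every photograph. Survival is estimated as:

Percent survival = 100 × mean bundles after gentamicin / mean bundles after vehicle.

Each strain is referred to its own vehicle cultures, so that a difference in starting density is not read as a difference in sensitivity. Basal and apical values are calculated independently, because gentamicin damage is uneven and can miss the mid-apical region. The investigator then compares the strains at each location, reporting the variation among explants. No further staining is needed.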